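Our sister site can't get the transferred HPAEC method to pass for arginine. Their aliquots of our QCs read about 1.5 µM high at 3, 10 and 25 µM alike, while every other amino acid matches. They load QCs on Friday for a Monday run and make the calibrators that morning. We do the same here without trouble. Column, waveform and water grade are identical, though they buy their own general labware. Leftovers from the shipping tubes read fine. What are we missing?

The likeliest culprit is their autosampler vials, so ask whether they use glass vials or inserts. Unwashed glass, even when new, can give a peak that coelutes with arginine and grows on standing, even in the cold, probably from material released by the surface. Caps can leach too. The same excess at all three levels means something is being added, whereas evaporation or a calibration slope error would scale with concentration. Arginine is vulnerable because it elutes close to the void, alongside other weakly retained, PAD-active compounds. Monday's calibrators have had little time to pick anything up, and the good leftovers clear the QC material and shipping.

Vials may differ by supplier, so have them load water and the 3 µM QC on Friday, in triplicate, in both their vials and a set of yours, using the usual fill volume and tray temperature. On Monday, run these beside freshly filled vials. An apparent arginine increase of about 1.5 µM in only their aged water, with the same excess in the QC, confirms it. Including their vials with your caps, and the reverse, will identify the part in the same run.

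If both vial types show the excess, look at any tips, filters or intermediate tubes used on Friday but not for the calibrators or leftovers. Soak or rinse each with water and inject that. If the aged water is clean and only the QC rises, repeat the blank with the actual QC diluent, which may extract more than water does.

The simplest fix is to use polypropylene vials for samples, calibrators and blanks, or your exact vials and caps, and write them into the method, with an aged blank to qualify each new lot. If they must use their glass, soak it in detergent for 12 hours, rinse thoroughly with ultrapure water and dry at 80 °C. This may not stop the peak returning during storage, so it needs to pass the same weekend test. Meanwhile, they can keep QCs in the shipping tubes and fill vials just before the run.

Don't subtract 1.5 µM or age the calibrators to match, because leaching varies with vial and time. They should also review any low arginine results from samples that waited in those vials.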